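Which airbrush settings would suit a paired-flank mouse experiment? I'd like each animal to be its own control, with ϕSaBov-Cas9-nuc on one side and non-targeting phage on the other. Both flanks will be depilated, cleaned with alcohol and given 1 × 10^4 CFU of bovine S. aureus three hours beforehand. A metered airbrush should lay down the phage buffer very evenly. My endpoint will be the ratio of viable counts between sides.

**Best answer:** Mix each phage into hydrogel and put it on with a swab. A spray of plain liquid leaves S. aureus counts on mouse skin without any detectable reduction, even with 500 phage per bacterium, whereas swabbed gel lowers them at that dose. An airbrush still delivers a liquid spray, and pairing the flanks reduces variation between animals without doing anything for killing.

The leading explanation, still short of proof, is that a thin film dries before the bacteria can produce the Cas9 and guide RNA that would kill them. Longer contact or better coverage could be part of the gel's benefit as well.

For your inoculum, use 5 × 10^6 particles per flank in Dynarex hydrogel. Randomize which side gets the targeting phage, use equal amounts of gel and fresh swabs, and keep the patches well apart. Record how long they remain wet relative to your broth killing time, and take the ratio at 24 hours.

Keep the paired design, and replace the airbrush with gel and swabs.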